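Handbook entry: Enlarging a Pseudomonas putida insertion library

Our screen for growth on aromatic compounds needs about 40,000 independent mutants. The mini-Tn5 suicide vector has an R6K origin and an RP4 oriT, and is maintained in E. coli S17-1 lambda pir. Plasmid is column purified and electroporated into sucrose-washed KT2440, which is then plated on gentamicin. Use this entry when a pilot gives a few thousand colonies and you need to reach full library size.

Most people would simply repeat the pilot in parallel and pool the colonies, and that is correct here. Scaling needs more care when live RP4 donors outnumber recipients, because repeated mating can kill cells unless the incoming vector expresses the exclusion gene trbK. This protocol delivers purified DNA. The cells never meet a donor, so trbK would have nothing to prevent.

1. Divide the target by the pilot yield per cuvette, and add a few spare reactions, because efficiency varies between pulses.
2. Use desalted DNA and freshly washed cells, because salt causes arcing.
3. Include a pulse without DNA to reveal spontaneous resistance.
4. Keep the pilot's recovery time, because longer outgrowth mostly adds siblings of existing mutants.
5. Spread on enough gentamicin plates to keep colonies separate, so that slow growers are retained.
6. Check several colonies for loss of the backbone, since plasmid integration also confers resistance.
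7. Pool the colonies and sequence insertion junctions, because coverage depends on the number of distinct sites.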